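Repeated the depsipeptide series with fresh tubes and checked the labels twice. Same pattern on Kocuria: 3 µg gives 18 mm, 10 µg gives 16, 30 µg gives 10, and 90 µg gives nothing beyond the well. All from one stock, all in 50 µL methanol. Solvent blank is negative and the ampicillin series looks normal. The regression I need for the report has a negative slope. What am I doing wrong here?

Probably nothing. A hydrophobic peptide's zone can peak at a low dose and vanish at higher ones, and your 3 µg well shows that the stock and lawn work. The cause is uncertain. Aggregation as the methanol meets the agar is possible, but limited solubility alone would give a plateau. Your top dose is 1.8 mg/mL, so look for a film or white rim in those wells, and add 50 µL of each solution to 0.5 mL of water to check for clouding.

Next, run twofold steps from 96 µg down to about 0.05 µg in triplicate, still in 50 µL, and regress diameter against log dose only where it rises. If that fails, try DMSO with its own blank, or measure a broth MIC, reading every concentration. Inhibition at high concentrations there would suggest a delivery problem in agar.

Plot every dose, including those with no zone, and report the lowest active, best and highest active doses. Don't calculate potency from that negative slope.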